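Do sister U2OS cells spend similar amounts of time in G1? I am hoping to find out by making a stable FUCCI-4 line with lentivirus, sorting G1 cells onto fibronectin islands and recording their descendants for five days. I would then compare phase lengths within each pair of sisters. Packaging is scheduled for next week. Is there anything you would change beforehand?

Yes, take H1-Maroon1 out of the SLBP plasmid before you package it. Stable expression may make U2OS proliferate more slowly, and Cdt1, SLBP and Geminin will show you all four phases anyway.

When you sort, resist picking the cells that shine most in both Cdt1 and SLBP. They pass for well-expressing G1 cells, but they have markers of quiescence or senescence, and some would give you no sisters for days. Leave them behind, and seed your islands with cells that are low in Geminin and Cdt1 and moderate in SLBP.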